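One millimolar indole commonly protects Pseudomonas from ampicillin, but I read that mutants with defective drug pumps can need less. Tested only at the usual dose, they seem to have lost protection altogether. The explanation may be a changed balance between indole's helpful and stressful effects.

I also read about eggplant anthers. Certain genotypes make only disorganised tissue on standard medium, but embryos on a dilute one with different hormones. The decisive ingredient is unknown. I see a common pattern, though no common mechanism: apparent inability can be a poor fit to the default.

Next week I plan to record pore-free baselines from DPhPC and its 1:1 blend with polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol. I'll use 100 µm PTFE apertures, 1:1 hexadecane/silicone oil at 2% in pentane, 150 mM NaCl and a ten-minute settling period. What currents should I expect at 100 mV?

I'm carrying a default over to a different material, and whichever candidate it fits worse will be underrated. My blend is the mutant or reluctant genotype, and my pretreatment is the dose or medium. Any extra current could tempt me to blame the polymer itself.

The reading tells me where to look, but the direction comes from a report on these membranes: the hybrid leaks with the silicone mixture and seals with hexadecane alone, while DPhPC seals with both. So I expect a higher hybrid baseline as planned. I can't predict how much higher, since the report gives no size or mechanism.

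I'll instead prepare both on silicone-free films and chambers with 4% v/v hexadecane in pentane, dried for two minutes. My target is under 10 pA of leak, with capacitance excluding an oil plug. If the hybrid still leaks, I'll test both compositions with both pretreatments, several independent membranes each, before faulting the polymer.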